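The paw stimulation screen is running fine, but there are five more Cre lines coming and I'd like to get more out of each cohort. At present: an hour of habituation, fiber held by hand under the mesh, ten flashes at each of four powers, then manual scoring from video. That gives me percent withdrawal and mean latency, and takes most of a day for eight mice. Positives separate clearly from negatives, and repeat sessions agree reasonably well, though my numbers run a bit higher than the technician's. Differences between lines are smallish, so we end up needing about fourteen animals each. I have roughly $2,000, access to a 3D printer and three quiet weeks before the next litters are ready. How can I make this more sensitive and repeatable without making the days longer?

I'd replace the handheld fiber first, since aim and distance probably explain your offset from the technician. Print a sliding holder with fixed height and a dim red aiming light, and check power at paw level daily.

Spend the money on a power meter if needed, an Arduino and a camera running at 500 frames per second or more. Trigger light and camera together, and automate latency scoring from paw movement.

Then drop the powers that give almost no or all responses, use about 20 trials around threshold, and fit each mouse's 50% threshold. Habituate the next group while testing.

Flashes synchronize afferents and can mask line differences, so pilot seven 15-second linear ramps per mouse in the saved time, stopping at withdrawal. Compare each mouse's median latency and variability, with opsin-negative controls for heating. Ramps may not separate your lines.

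Use the three weeks for blinded repeat sessions with both operators, and recalculate group size. If variation is mostly between mice, extra flashes won't help.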